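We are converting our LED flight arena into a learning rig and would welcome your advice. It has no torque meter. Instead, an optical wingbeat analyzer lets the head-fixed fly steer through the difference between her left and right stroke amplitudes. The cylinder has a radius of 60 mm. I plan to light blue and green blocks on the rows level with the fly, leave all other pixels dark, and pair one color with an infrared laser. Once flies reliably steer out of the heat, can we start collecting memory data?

Shift the blocks upward before you begin. Your unlit pixels make a black background, and on black, eye-level patterns can yield next to no memory in flies that distinguish the colors and escape the laser perfectly well. Your proposed check could therefore pass a rig that cannot measure memory. The effect appears to follow retinal position, so plan for it with wingbeat steering too.

Draw four alternating blocks, 40° wide and 90° apart, spanning +10° to +30° so that they are centered at +20°. Row height is 60 mm × tan(elevation), so light the rows from about 10.6 to 34.6 mm above the eye.

Next, check each head under a scaled eyepiece with the tether at its working angle, and level it. A head pitched up 20° puts frontal blocks back on the equator.

These angles are not established for your instrument. Test separate flies at 10° intervals from −20° to +30°, and choose by laser-off preference, (safe time − punished time)/total time. Compare positions with a Kruskal-Wallis test, and begin collecting once a fresh batch confirms your choice.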